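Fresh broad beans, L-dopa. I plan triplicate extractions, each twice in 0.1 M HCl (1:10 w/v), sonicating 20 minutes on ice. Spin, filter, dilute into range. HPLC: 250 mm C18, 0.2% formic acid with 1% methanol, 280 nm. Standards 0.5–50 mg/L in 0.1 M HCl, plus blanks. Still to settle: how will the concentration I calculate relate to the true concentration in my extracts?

Your calculation depends on the peak containing only L-dopa and on the compound surviving until injection. Broad beans contain vicine and convicine, which are polar and absorb at 280 nm, as well as tyrosine. Any overlap would make you read high, and acid blanks would not show it. Vicine matters most, since it can be as abundant as L-dopa or more so in seeds. However, a 250 mm column with an almost wholly aqueous, acidic eluent is well suited to separating these compounds, so substantial overlap is unlikely. Comparing the peak's spectrum with your standard's, or injecting vicine and convicine once, would confirm this.

Oxidation would make you read low, but cold 0.1 M HCl suppresses both polyphenol oxidase and autoxidation. Losses should be small if the beans go straight into acid when cut and you make your dilutions in the same acid, which also matches the standards' injection solvent.

Your calculated concentration should therefore match the true concentration in the extracts, probably to within a few percent once you apply the dilution factor. When converting to content per gram of beans, use the measured combined volume of both extractions, bearing in mind that extraction recovery is a separate quantity.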